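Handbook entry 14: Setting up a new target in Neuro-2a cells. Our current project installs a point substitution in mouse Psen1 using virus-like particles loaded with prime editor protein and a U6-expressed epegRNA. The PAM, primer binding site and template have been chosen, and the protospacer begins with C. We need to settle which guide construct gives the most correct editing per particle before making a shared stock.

1. **Clone exactly the 20 bases preceding the PAM, including the initial C.** The customary additional G can lower editing about three- to fivefold at some sites. It probably impairs loading of an already scarce guide, and particle cargo is never replenished.
2. **Also clone a version with that C changed to G.** This gives U6 its preferred start without lengthening the spacer.
3. **Sequence the promoter junction.** Software, overhangs and vectors can each introduce an unnoticed G.
4. **Keep other features identical.** Include nearby silent substitutions where possible to escape mismatch repair. For MS2 coat protein particles, use one hairpin in stem-loop 2, because additional copies can hurt.
5. **Package and concentrate both alongside a 21-base control.** Parallel handling limits batch differences.
6. **Titrate matched particle amounts in replicate and harvest around day three.** Score the fraction of all aligned reads carrying the correct edit and no indel.
7. **Stock the best performer below saturation.** High doses conceal differences, and too few targets have been characterized to predict the winner.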